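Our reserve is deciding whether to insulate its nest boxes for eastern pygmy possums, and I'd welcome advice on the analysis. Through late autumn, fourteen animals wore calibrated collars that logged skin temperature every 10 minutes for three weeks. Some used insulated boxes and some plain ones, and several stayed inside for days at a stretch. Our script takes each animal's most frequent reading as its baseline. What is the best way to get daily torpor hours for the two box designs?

Change the baseline first. Possums that stay cold for days can have a torpid mode, which hides torpor, and readings before departure may also be low.

Pool each animal's valid data and use its 80th percentile minus 3°C as the cutoff, summing daily spells of two or more consecutive readings beneath it. Then inspect every trace, because that percentile only reaches warm values if the possum was warm over roughly a fifth of the time. If it lands among cold values, report the hours as lower bounds. These settings come from bats and lack physiological validation, so also try a higher percentile.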